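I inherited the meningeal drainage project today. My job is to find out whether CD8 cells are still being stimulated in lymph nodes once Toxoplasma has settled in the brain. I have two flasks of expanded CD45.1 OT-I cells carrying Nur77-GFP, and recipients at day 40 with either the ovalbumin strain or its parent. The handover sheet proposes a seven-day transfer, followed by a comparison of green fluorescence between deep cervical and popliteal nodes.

I should base the answer on division-dye loss, measured against the parental infection. GFP is tempting because it reports TCR signalling, but in week-old transfers of expanded cells it can be flat across groups while the fully divided fraction differs roughly fivefold. I could wrongly report that nothing is happening. How widely this occurs is unclear, so I will keep the GFP channel and test it against my own controls.

The popliteal comparison also has to go. A non-draining node can show just as much division, however clean its parasite PCR looks.

So I will load the cells with CellTrace Violet immediately before injection and take both node sets and brain a week later. I need CD45.1 to find donors that have lost their dye, and host CD8 cells will mark the dye-negative boundary. My score per sample is 100 × dye-negative donors / total donors. Within each node type, I want ovalbumin minus parental to stay positive over independent experiments, blocking by experiment.

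That still won't tell me where they divided. For that I would block node egress after homing.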